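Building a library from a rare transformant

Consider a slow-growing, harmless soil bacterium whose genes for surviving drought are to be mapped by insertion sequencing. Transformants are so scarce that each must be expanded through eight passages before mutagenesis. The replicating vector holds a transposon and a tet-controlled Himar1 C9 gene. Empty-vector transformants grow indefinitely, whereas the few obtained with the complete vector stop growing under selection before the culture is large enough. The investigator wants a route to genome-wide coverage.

The best enzyme is the most active one that the host can carry throughout library production. C9 is attractive because it has about 50 times wild-type activity in E. coli. Yet an uninduced promoter still makes some enzyme, which can destroy the donor by excision or insert the transposon into an essential gene. If a fraction p of cells is lost each generation, relative yield after g generations is (1 − p)^g. Inducing more cells compensates for a weaker enzyme, provided the strain survives.

1. Change the enzyme. C9 is a sensible first choice for brief expansion on a temperature-sensitive plasmid, but here its carriers decline. Use E137K with wild-type glutamine at position 131, which retains about 20 times wild-type activity in E. coli. Hold the weaker Q131R-only and wild-type enzymes in reserve.
2. Combine the tet promoter with a theophylline riboswitch. Low background matters more here than strong induction.
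3. Carry transformants through at least eight selective passages alongside the empty vector. If they decline while transposon-only and transposase-only controls thrive, reduce activity or translation again.
4. Try each inducer alone and both together. The riboswitch may simply dampen translation without responding to theophylline.
5. Expand, induce, and sequence both induced and uninduced cultures. Score unique transposon-chromosome junctions, since retained plasmid can supply nearly all transposon reads. A recurring site may be a hotspot or an early clone, and comparing independent transformants helps distinguish them.
6. Combine independent inductions until unique sites plateau at adequate sequencing depth. A few dozen sites show activity but cannot establish saturation.

E137K under dual control survives passage and produces insertions in Chlamydia, but hosts differ for unknown reasons. Premature transposition is also an inferred explanation for C9 failure. The passage test must therefore be done in the soil isolate itself.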